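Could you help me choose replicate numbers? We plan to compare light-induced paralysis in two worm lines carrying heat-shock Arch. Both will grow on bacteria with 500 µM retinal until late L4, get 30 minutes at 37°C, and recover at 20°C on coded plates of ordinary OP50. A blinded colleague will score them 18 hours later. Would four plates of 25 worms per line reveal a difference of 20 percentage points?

Before counting plates, look at the order of events: you stop supplying an ingredient just as you start making the thing that uses it. When a reserve is brief and its user is slow to appear, the two can miss each other entirely, however generous the earlier supply.

Your ingredient is retinal, and its user is Arch. Free retinal probably runs short within about 6 hours of withdrawal, although that is inferred from behaviour. Induced Arch takes about 12 hours to become fully effective. Both lines will therefore show essentially no paralysis, and no amount of replication will uncover a difference between them. You might wrongly report them as equivalent.

Retinal has to be in the diet while Arch is present, so seed the coded recovery plates with bacteria containing 500 µM retinal and keep them dark at 20°C. Your 18-hour test falls within the useful window of 12 to 24 hours. Run a pilot that way, with a never-fed group as the baseline, and expect around 90% paralysis in a well-expressing line under saturating light. Then calculate your replicates from the variation among those retinal-fed plates.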